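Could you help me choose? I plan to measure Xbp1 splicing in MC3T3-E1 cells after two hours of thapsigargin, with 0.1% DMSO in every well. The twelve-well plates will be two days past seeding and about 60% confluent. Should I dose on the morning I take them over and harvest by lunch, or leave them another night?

Solvent effects are the usual worry, but your DMSO is matched throughout.

A quick assay does make me ask what the cells have just been through. Living cells react to handling, and a reaction still under way can pass for their resting state. In this line, replating alone drives Xbp1 splicing, which peaks near 6 hours and subsides by 24. That would inflate a control and probably shrink the drug's apparent effect.

It requires a recent passage, however, and your cells will have sat undisturbed for two days. Another night would only make them more crowded. Dose that morning, harvest drug and vehicle wells together two hours later, and report each spliced fraction along with the fold change.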